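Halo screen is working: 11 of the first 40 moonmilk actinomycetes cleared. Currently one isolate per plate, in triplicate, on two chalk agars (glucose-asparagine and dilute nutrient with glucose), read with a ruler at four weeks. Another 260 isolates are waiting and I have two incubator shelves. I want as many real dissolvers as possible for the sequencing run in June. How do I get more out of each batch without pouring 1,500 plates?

First, make your main plate the asparagine chalk agar with the glucose left out. Both your agars contain glucose, which can help cave Streptomyces clear dilute nutrient agar but suppress clearing on minimal agar, so you may be missing many dissolvers. Pair it with your glucose-asparagine plate, since a few strains may need sugar. Include your 29 negatives, which will show whether this holds for your collection.

Spot six isolates per plate, drop the replicates in the first pass, and retest only the positives. On both agars, that is about 100 plates for all 289, which should fit your shelves in one batch.

Check which agar your 11 positives cleared. If some cleared only the dilute nutrient agar, keep it as a third medium if space allows, since another medium will find more dissolvers than a replicate will.

Use a paper template to place 3 to 5 µl of dense spore suspension about 2.5 cm apart on well-dried 90 mm plates, and bag them loosely against drying. Include a known positive and negative in each pour. For spreaders or isolates inhibited by neighbours, use 24-well plates with 1 ml of agar per well, stirring as you dispense.

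Swap the ruler for weekly photographs against black, scoring clear, doubtful or negative, and look underneath the colonies too. Move hits on as they appear, but keep negatives for six weeks if time allows.

Confirm positives and doubtfuls in duplicate on their better agar, using divided plates or wells so acid cannot cross between them. Start purity streaks, glycerol stocks and biomass for DNA at the same time, so the pellets are already frozen when confirmation ends, eight to ten weeks from setup.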